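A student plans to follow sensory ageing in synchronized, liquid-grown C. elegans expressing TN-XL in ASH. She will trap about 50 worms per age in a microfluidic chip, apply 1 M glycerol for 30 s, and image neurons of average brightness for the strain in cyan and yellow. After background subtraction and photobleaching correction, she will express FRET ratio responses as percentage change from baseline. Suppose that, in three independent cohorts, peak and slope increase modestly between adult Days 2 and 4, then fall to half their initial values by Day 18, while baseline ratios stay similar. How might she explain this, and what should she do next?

TN-XL carries cyan and yellow fluorophores in one molecule. Calcium binding increases FRET between them, so the percentage change in their ratio tracks the calcium rise in ASH. The peak reflects its size, and the slope reflects how quickly it develops.

Sensor expression could change with age, but it scales both channels together and cancels in the ratio. To halve the response, the sensor would have to become so dim that background dominated, or so abundant that it strongly buffered calcium. Neurons of average brightness, background subtraction and stable baseline ratios make those extremes unlikely.

She can therefore interpret the pattern as a real change in ASH responsiveness. The modest rise from Day 2 to Day 4 may reflect continued maturation in early adulthood. The later fall indicates sensory ageing, with a smaller, more slowly rising calcium signal but little change in resting calcium. Possible causes include deterioration of the sensory cilium, weaker transduction through OSM-9/OCR-2 channels, or reduced amplification by voltage-gated channels and internal stores.

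Next, she should test glycerol avoidance at the same ages, allowing for slower movement in old worms, to see whether behaviour follows the calcium response. She can then locate the defect by depolarizing ASH directly, for example with a red-shifted channelrhodopsin. A preserved response in old worms would point to the cilium or sensory transduction, whereas a reduced one would suggest a downstream change in excitability or calcium entry.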